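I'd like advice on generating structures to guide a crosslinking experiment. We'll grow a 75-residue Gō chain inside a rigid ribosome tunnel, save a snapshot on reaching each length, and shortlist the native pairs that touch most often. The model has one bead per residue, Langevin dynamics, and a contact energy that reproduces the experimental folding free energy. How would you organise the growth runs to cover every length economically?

The usual concern is that a Gō model is too sticky and traps partly folded chains, but your calibration addresses that. I'd think more about taking snapshots of a narrow space while it is still being filled. When filling is quicker than spreading, the contents stay bunched near the inlet, and a snapshot records how they were loaded.

Your inlet is the synthesis site, and spreading means diffusion toward the tunnel mouth. If you economise by racing through the lengths, pairs may touch simply because the chain hasn't had time to move on. They would make your shortlist, and you'd spend bench time on them, with no reason to think that they meet in a real ribosome.

Too short a wait between residues can produce extra native contacts. Crowding is the likely explanation, though it is inferred. The wait must accommodate movement down the tunnel as well as local folding, even if your protein folds only when freed.

Start from the real time per residue multiplied by (simulated refolding time / experimental refolding time). Time the escape of some released chains too, and distrust a wait much shorter than that. Then run about 40 independent trajectories at your candidate interval and 40 at ten times it. Compare the mean fraction of native contacts at each length, slow down if the quicker set is higher, and take your shortlist from the shortest interval that agrees with its slower control.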